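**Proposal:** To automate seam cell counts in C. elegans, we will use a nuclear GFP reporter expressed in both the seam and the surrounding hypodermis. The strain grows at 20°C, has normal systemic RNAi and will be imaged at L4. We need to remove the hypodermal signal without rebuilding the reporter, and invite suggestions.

**Review:** You want to suppress something in one compartment and preserve it in a connected one. It is easy to assume that a mobile inhibitor will act in both, but a connection says little about how much gets through. Here, that assumption would overestimate seam silencing and make you discard a simple solution.

An intron-spaced GFP hairpin under a dpy-7 promoter, apparently dpy-7syn1, can darken the hypodermis without visibly dimming the seam. Nobody knows why, and other labs see spread from other tissues, so confirm it in your strain.

Put the hairpin into your existing background with a red co-marker. Choose dpy-7syn1, since the native promoter is weakly active in dividing seam cells. Set each tissue's exposure on non-carrier siblings and reuse it for carriers. Before trusting the software, check that carriers' seam nuclei are as bright and as numerous as their siblings'.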